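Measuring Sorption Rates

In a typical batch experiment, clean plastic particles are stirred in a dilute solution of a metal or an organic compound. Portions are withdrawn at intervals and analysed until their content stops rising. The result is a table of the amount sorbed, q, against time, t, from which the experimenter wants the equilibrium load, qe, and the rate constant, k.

Fit q = qe − (qe − q0)exp(−kt), letting q0 vary, and leave out (0,0) even though the particles began clean. Uptake is often unusually fast while diffusion layers form inside the polymer, and q0 absorbs this contribution. An exponential forced through zero must raise k instead, sometimes about tenfold, while still looking convincing. Because materials are affected unequally, their ranking can reverse. Keeping the origin as a data point brings much of the error back. The freed fit is approximate, so model the early phase explicitly when sampling resolves it.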